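To learn whether the iron-gathering pigment pyoverdine promotes its own synthesis, microbiologists add it to *Pseudomonas putida*. In neutral phosphate medium with ferric chloride, however, the controls are already making plenty. Induction becomes visible when fresh ferrous sulfate keeps their production low.

Structure prediction has a similar difficulty. AlphaFold 3 can fill a receptor's signalling cavity with the receptor's own floppy tail, which probably imitates a bound partner. In each case the system furnishes what the reference was supposed to lack.

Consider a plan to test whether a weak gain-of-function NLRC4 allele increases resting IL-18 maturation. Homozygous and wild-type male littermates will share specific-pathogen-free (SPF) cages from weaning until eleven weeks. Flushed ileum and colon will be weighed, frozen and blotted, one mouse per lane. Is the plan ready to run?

The groups are well matched, but both have a second source of the activity under test. Matching leaves such a source in place, lifting the control toward the experimental group. The intestine's resident microbes induce IL-18, much as iron shortage induces pigment or the tail seems to favour opening. They will probably obscure the allele's modest contribution, inviting a false verdict of no effect.

The plan needs germ-free mice of both genotypes as well. Their wild-type background is close to nothing, whereas IL-18 driven by a mutation can survive. A tail can be deleted in seconds, but this removal requires embryo transfer and months of breeding, and antibiotics are an incomplete, untested substitute. Keep the SPF groups in case the phenotype requires microbes. Confirm sterility by culture and 16S PCR, process all four groups together, and ask whether the genotype difference in cleaved IL-18 widens under germ-free conditions.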